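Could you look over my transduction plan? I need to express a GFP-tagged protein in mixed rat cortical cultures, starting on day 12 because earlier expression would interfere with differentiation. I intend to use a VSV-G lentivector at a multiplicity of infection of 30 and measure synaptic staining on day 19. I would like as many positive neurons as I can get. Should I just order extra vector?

Before buying more, try giving hyaluronidase with the dose you already plan to use. Vector alone misses many neurons by day 12, probably because their surrounding matrix restricts access. Under your conditions, 30 U/mL should raise the positive fraction by around 20 percentage points.

Make up Type I-S bovine testicular enzyme just before use. Add it alongside the vector to sister wells at 0, 10 and 30 U/mL, and let it stay for two days or longer. The enzyme itself causes no detectable additional death in that range. Treat 30 as your ceiling, since 100 U/mL is toxic to younger cultures and 300 kills most cells.

Check death on culture day 15. On day 19, measure neuron survival, the percentage of neurons with GFP and your synaptic staining. That last comparison matters because the effects on neuronal structure and function remain unsettled.

Take forward the smallest dose that gives a worthwhile increase with survival and staining unchanged. If neither dose qualifies, stay with vector alone.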